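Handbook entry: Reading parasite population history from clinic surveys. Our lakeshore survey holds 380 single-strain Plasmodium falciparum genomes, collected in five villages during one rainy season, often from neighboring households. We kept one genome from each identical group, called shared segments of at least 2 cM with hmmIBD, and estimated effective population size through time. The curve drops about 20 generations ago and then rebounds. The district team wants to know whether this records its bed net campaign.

Neighbors infected in one season can carry sibling parasites, which survive clone removal. Their segments, with common ancestors under 1.5 generations ago, can contribute to an IBDNe dip near generation 20 even when called accurately.

1. Keep the 2 cM cutoff. Raising it retains siblings' long segments and degrades older estimates.
2. Simulate a smooth history matching our sample size, recombination rate and marker density. Save the genealogies, which give segment ages.
3. Remove true segments younger than 1.5 generations and calls overlapping them in the same pair. Run IBDNe before and after on both sets to separate relatives from calling error. Expect a much shallower dip.
4. Field segments have unknown ages, so divide each pair's total shared length by map length. Prune at several thresholds reaching the sibling range of 0.25 to 0.5. Calibrate this unvalidated proxy in simulation, because overpruning inflates recent estimates.
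5. Report the broad trend and flag the dip as a possible artifact. Crediting the nets requires independent evidence.

This explanation is partial and other labs' results are mixed, so check it through step 3.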